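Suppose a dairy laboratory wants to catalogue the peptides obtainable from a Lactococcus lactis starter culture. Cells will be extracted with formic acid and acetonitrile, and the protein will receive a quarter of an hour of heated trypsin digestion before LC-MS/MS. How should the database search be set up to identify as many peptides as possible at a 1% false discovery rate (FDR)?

The setting to examine first is the missed-cleavage limit. Gram-negative bacteria prepared this way yield many peptides with three to five uncut sites, and allowing five typically identifies two to three times as many peptides as the customary two. Lactococcus is Gram-positive, so its gain has to be measured.

A single search at two cannot make that measurement. Sequences beyond the limit are never scored, and the report can look tidy however many have been left out.

Begin at five, with a mass ceiling of 6,000 Da and length and charge ranges that admit large peptides. Search the same representative runs at two, three and four as well, keeping the FDR at 1% and everything else unchanged. Compare the peptide counts, and try higher limits if they are still climbing at five. A large gain shows that cleavage is incomplete and that the digest deserves review, although protein counts need not rise in proportion.

Adopt the higher limit for the starter culture if it adds substantially more peptides. If counts stay level or fall, use two.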